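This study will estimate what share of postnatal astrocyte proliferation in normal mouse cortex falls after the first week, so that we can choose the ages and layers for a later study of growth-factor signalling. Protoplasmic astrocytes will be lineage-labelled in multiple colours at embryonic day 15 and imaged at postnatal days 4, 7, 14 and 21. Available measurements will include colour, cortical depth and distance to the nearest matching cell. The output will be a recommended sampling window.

The window will be chosen from EdU incorporation. Close sister pairs (doublets) hold about a fifth of labelled astrocytes from day 4 to day 21 despite falling proliferation. Treating them as new divisions would extend the window too late and obscure the case for sampling upper layers.

Every animal will receive EdU 24 hours before fixation. We will calculate the positive fraction of labelled astrocytes by age and depth, with Ki67 staining alongside. Doublets, defined as rare-colour sisters under 6 µm apart, will be tabulated as spatial arrangement and excluded as a measure of growth.

Is this certain to give the right answer? It will not give an exact count of new cells. Both markers do resolve age and depth differences that doublets miss. However, one pulse misses some divisions, a Ki67-negative cell cannot be dated, and two EdU-positive nuclei need not be two cells. Whether doublets are stalled sisters, as seems likely, or sometimes binucleate cells is unsettled.

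We will therefore express the early and late contributions as approximate, and select the ages and layers with the highest marker fractions.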